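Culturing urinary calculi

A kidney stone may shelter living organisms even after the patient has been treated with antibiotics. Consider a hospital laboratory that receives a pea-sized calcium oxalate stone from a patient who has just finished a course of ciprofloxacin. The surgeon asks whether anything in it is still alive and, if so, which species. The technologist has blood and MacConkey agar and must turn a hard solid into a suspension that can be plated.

Most people would reach for a mortar and grind for a few seconds. That usually works for heavily colonized stones, but others yield very few cells. When 10 µL is plated from 1 mL, each colony stands for 100 CFU/mL. A stone capable of giving two colonies may give none if its organisms remain in coarse fragments. Expect brief grinding to overlook perhaps one positive stone in four.

Bead beating is therefore preferred. Although vigorous shaking can kill cells, one brief cycle appears to repay that loss by freeing more. Weigh the fragment into a reinforced tube, add metal beads and 1 mL of sterile buffer, and beat for 15 seconds at about 8,000 rpm. Instruments vary, so find the shortest run that makes a slurry of spare material. Plate 10 µL on each agar and incubate at 37°C in 5% carbon dioxide for 48–72 hours. Identify even scanty growth, and compare it with a processing blank and the patient's urine isolates.

The evidence is thin, and longer grinding may narrow the difference, which a laboratory can test on mass-matched portions. These conditions still miss anaerobes and some fastidious species, and it is unknown whether the additional positives predict postoperative infection.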